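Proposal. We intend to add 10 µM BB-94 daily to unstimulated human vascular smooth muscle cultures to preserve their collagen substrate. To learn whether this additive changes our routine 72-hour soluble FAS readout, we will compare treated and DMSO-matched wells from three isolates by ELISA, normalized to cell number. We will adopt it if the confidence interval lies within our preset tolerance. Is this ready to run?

Review. Solvent effects are the obvious objection, and the matched DMSO wells answer it. I paused longer over the prospect of accepting a negative inhibitor result on slow, basal release. That becomes hazardous when a compound's failure is taken to clear an enzyme. For unknown reasons, BB-94 can spare most FAS shedding in these cells even though the shedding depends on ADAM17, making an important protease look marginal.

Here, however, the question is whether the additive itself moves the readout. ADAM17-dependent release may well continue in its presence, and the measured difference will still be the true effect of adding it. No protease is being excluded, and a knockdown could not change the decision. Run the comparison as written, with daily dosing for the full 72 hours, and adopt BB-94 if it meets your tolerance.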